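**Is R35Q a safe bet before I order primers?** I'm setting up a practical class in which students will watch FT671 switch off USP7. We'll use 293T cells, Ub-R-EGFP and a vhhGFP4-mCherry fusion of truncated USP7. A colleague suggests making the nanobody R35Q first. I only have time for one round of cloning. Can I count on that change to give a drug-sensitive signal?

Yes, in that exact system R35Q restores the inhibitor response. With the wild-type nanobody, FT671 can look nearly useless, and even dead USP7 can give almost the full signal, well above the nanobody-only control. Expect to give up about half the active fusion's stabilizing activity, which still leaves useful recruitment.

Rehearse with 10 μM FT671 for at least 16 hours, comparing GFP at equal mCherry 24 hours after transfection. Order the primers, and make active, dead and enzyme-free R35Q versions in the same cloning round.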